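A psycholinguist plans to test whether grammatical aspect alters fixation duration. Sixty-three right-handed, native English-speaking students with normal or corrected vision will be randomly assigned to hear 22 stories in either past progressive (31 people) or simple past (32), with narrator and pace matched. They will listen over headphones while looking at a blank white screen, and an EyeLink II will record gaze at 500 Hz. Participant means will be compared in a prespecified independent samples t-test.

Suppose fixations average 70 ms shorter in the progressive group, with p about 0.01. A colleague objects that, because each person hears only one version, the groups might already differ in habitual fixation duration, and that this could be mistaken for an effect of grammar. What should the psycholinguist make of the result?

Your colleague is right that people differ in habitual fixation duration, and that two groups will never match exactly. What matters is whether the design and test allow for that. Random assignment means that habitual short fixators have no systematic tendency to land in the progressive group. Any imbalance arises by chance, and a t-test on participant means uses the variation between people, including those habits, to judge how large chance differences are likely to be.

You can size this from your numbers. With 61 degrees of freedom, p of about 0.01 corresponds to t of about 2.66. That implies a standard error of roughly 26 ms and a between-person standard deviation of roughly 105 ms. Chance differences of 20 or 30 ms would therefore be ordinary, but if the story version did nothing, a gap of at least 70 ms in either direction would appear in only about one randomization in a hundred. An unlucky allocation remains possible, but it is the very possibility your p value already assesses. The objection would gain force if assignment had been compromised or participants had been lost selectively from one group, and nothing you describe suggests either.

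A baseline recording or a within-person design could improve precision in a follow-up, though hearing both forms might draw attention to the manipulation. Neither is needed to make this comparison valid.

You should take the result as good evidence that the progressive versions of these stories shortened fixations relative to the simple past versions. Report a reduction of about 70 ms, with a 95% interval of roughly 17 to 123 ms, and explain that randomization and the prespecified test already account for habitual differences between listeners.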